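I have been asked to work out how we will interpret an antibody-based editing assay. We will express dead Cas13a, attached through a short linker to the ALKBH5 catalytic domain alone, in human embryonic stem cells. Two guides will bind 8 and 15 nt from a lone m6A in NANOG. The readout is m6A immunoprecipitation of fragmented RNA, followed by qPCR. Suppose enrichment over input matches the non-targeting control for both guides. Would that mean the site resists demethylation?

An unchanged m6A signal reflects the guide's placement as well as the site itself. With this editor, spacers lying across the methylated base can work where neighbouring spacers fail, even though ALKBH5 prefers unpaired RNA. That is known for SOX2 in these cells, with indirect support on other transcripts, so it is a real risk for NANOG. Reading the result with an antibody does nothing to remove that risk, and both our guides leave the base uncovered.

I will add a 28-nt spacer pairing with −14 to +13, where the adenosine is 0. Nobody has established the best position, so I will also try −9 to +18. For each, I need enrichment over input alongside uninduced cells, a non-targeting guide and the same spacer with the inactive H204A fusion. A fall that also appears with H204A can't be credited to demethylation.

If the original pair gives a flat result, I will record only that those two guides failed, and judge the site after testing the covering spacers.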